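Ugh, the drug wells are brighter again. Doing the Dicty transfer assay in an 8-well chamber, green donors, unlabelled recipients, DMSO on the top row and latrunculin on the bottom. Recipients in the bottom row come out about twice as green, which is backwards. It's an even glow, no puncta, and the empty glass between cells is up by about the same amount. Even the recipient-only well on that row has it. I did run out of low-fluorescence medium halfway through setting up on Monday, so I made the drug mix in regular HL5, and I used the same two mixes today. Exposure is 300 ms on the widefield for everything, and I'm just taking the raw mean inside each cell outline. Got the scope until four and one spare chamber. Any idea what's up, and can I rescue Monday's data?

It's almost certainly the regular HL5, which fluoresces strongly in the green channel. Only your drug row has it, and a glow on bare glass and in the recipient-only well can't be transfer. Your raw means include that background.

Before four, put the two old mixes into cell-free wells of the spare chamber and image at 300 ms, focused at the glass. Add plain HL5 alongside, which should glow like the drug mix. Use the remaining wells for DMSO and drug co-cultures and their recipient-only controls, with fresh mixes in the same medium. If the drug is meant to remove nanotubes, switch to 50 µM cytochalasin D with matched DMSO, because latrunculin can induce them in Dicty. Check live that tubes are absent, especially outside HL5. If you still have no low-fluorescence medium, treat both in HL5, then rinse gently twice and image promptly in phosphate buffer, keeping the drug or DMSO present. Short incubations are fine, but hours in buffer will start starvation.

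Monday's data are probably partly rescuable, provided nothing is saturated. Subtract the median of nearby empty glass from each cell's mean, then subtract the average corrected value of recipient-only cells from the same row and day. That second step helps account for cell autofluorescence and for cells displacing the glowing medium. Do the same for today's images.

If the difference disappears, there's no evidence of increased transfer, though the extra background could hide a small effect. Anything left could be real, but is provisional because drug and medium changed together. Use the matched repeat for the figure, and don't treat the latrunculin row as a nanotube-free baseline.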